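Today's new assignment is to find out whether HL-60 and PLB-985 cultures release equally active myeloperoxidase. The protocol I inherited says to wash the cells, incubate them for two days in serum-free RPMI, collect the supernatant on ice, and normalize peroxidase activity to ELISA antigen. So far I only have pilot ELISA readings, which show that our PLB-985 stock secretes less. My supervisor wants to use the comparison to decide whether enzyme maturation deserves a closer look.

Those two days worry me most. The enzyme will sit in hydrogen peroxide from the cells and any light-exposed medium, without serum or pyruvate to scavenge it. Inactivated MPO never recovers but still counts as antigen. The weaker secretor probably suffers more, which would look just like faulty maturation.

So catalase has to go in when conditioning begins. I'll use complete medium, keep it dark, change it every 24 hours, and pool harvests identically. Since 0.5 µM is only a starting guess, I'll titrate both lines and adopt a shared dose on the specific-activity plateau. Parallel flasks will go without.

Each harvest gets 50 nM catalase plus 1 mM PMSF before clearing and freezing at −80°C. I must then remove serum and catalase, which would spoil the TMB reaction, by immunocapturing MPO and washing the plate. Separate ELISA wells and a common purified calibrator give me 100 × active/total.

Protected samples should approach the calibrator. If the lines converge, peroxide exposure explains any gap, and I won't chase maturation.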